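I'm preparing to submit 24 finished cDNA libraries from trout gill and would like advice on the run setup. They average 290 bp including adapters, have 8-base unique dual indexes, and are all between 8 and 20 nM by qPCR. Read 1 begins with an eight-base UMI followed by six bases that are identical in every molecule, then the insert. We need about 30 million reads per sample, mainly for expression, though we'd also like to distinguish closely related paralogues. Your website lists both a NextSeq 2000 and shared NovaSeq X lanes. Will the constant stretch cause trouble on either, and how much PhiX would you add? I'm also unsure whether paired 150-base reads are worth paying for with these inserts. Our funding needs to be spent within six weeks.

Either instrument will work, and I'd choose a NextSeq 2000 P3 run with paired 100-base reads. You need 720 million read pairs, and P3 gives roughly 1.2 billion, leaving room for PhiX and uneven pooling. A NovaSeq X 10B lane yields about the same and is often cheaper, so take that if the run date fits.

The constant stretch is manageable. Your UMI provides diversity in the opening cycles, but quality can dip at cycles 9 to 14. I'd add 10 to 15% PhiX if your libraries run alone. In a lane dominated by diverse libraries, 1 to 5% is usually enough, provided the indexes don't clash.

Your inserts are only about 140 to 150 bases after subtracting the adapters and those 14 bases. Paired 100-base reads therefore cover most of them completely, and paired 150s are worthwhile only if they cost about the same. Pairing helps with trout paralogues, although some will remain ambiguous, so quantify with a tool such as Salmon that models shared reads.

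Your concentrations are ample. Send the traces, qPCR values, indexes and read structure with the submission, and remove any adapter dimer before pooling equimolarly. Request a quote and run date now, and check whether your funder needs an order, an invoice or completed work within the six weeks.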